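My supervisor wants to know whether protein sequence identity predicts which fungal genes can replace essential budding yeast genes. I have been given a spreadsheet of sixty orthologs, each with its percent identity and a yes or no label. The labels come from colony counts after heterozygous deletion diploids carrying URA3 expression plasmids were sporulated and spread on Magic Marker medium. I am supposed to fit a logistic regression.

I should have tetrads dissected for every "no" before fitting anything. Plating can lose about a third of genuine rescues, including partial ones and even native controls, so my model might just predict visibility on plates. Each construct needs empty-vector and native controls, a week of nonselective growth, and about fifteen plasmid-bearing wild-type spores. Recurring third or tiny survivors change the label to "yes" if they carry the deletion and cannot lose the plasmid. That miss rate is tentative and reports conflict, so I will compare our labels before and after dissection.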